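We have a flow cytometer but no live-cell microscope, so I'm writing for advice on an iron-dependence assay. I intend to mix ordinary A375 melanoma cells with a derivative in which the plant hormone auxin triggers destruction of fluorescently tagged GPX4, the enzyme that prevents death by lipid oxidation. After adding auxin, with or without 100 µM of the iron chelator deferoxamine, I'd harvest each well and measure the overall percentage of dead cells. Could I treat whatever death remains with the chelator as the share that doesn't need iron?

That remainder could still depend on iron, so add a second chelator and count the two cell types separately. When GPX4 is degraded by light in HeLa cells, 100 µM deferoxamine reduces spread to neighbors but gives the triggered cells no protection. There, 100 µM 2,2′-bipyridyl protects both. The picture differs from lab to lab and is unsettled for an auxin trigger in A375 cells. If it applies, your supposedly iron-independent share would largely reflect how many engineered cells you seeded.

1. Label the engineered cells with a stable tracking dye before mixing, since their GPX4 fluorescence will disappear. Make sure the dye still distinguishes them after death.
2. Prepare bipyridyl at 100 mM in DMSO (15.6 mg/mL) for dilution at 1:1000. On one plate, set up vehicle, 100 µM deferoxamine and 100 µM bipyridyl, each with and without auxin. Match DMSO at 0.1%, and match the auxin solvent too.
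3. As a starting point, give the chelators 30–60 minutes before auxin and keep them present. If either kills without auxin, use less or shorten the exposure.
4. Harvest replicate wells at several times, including floating cells so that you don't discard the dead. Gate labeled and unlabeled cells separately, plot percent death against time, and compare areas under the curves.

Base your choice on the engineered cells. If neither chelator protects them, test the lipid antioxidant ferrostatin-1 at 3–5 µM, trying it ahead of auxin. Also give auxin to a separate culture lacking the degradation tag. These controls look for another form of death or toxicity from auxin itself.

If deferoxamine protects them, stay with it. If only bipyridyl does, confirm by immunoblot that GPX4 is still destroyed, and look for ferrostatin-1 rescue, because bipyridyl also captures other metals. When both hold, run your iron-dependence assay with bipyridyl.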